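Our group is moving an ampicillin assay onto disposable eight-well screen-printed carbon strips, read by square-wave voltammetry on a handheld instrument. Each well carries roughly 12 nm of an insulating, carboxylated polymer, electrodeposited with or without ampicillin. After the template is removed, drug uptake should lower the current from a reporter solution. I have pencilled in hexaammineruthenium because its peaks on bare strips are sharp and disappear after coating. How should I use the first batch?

Use that batch to settle the reporter, with ferricyanide as the leading candidate. Uptake lowers the current only when the emptied coating still limits the reporter's reaction. Template removal opens pores and can take away half the thickness, after which hexaammineruthenium may hardly notice the coating or any drug in it. A carboxylated layer tends to go on hindering ferricyanide, and your measurement depends on that hindrance.

1. Assign imprinted and control wells to each reporter. Try ferricyanide at 10 mM in pH 7.4 phosphate buffer.
2. Record every well bare, coated and extracted. The extracted peak, I₀, should recover substantially while staying well short of the bare value. Complete recovery points to the wrong reporter or a damaged layer.
3. Rinse with a fixed volume of water, incubate in reporter-free ampicillin until the response levels off, rinse identically and record I.
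4. Keep the reporter with the best fractional drop, (I₀ − I)/I₀, and margin over the control wells.

Ferricyanide's advantage is not established for every polymer or carbon ink, so finish this comparison before ordering reagents in bulk.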